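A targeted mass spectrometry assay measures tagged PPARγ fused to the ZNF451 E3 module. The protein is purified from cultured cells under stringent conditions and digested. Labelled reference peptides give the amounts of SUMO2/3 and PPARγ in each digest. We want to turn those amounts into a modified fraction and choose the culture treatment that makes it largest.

The usual approach is to pretreat with MG132, but this assumes that blocking degradation leaves conjugation untouched.

Suppose a digest contains T fusion molecules, with a fraction f carrying an average of n SUMOs each. The SUMO amount is S = Tfn, so R = S/T = fn. Normalizing to a noncleavable PPARγ-SUMO2 standard therefore estimates f, overshooting when n exceeds one.

In a simple steady state, f = a/(a + b), where a is the attachment rate constant and b covers conjugate loss. MG132 reduces only the proteasomal part of b, which may be tiny. It also drains free SUMO2/3, which probably reduces a. Thus f can fall, and the default is to harvest without the inhibitor.

Background is the value of R when the module contributes nothing to a. Measure it with both SUMO-interacting motifs mutated, since one mutation can leave cellular activity.

This mechanism is unproven, and reports conflict. Check R with and without MG132, and blot for free SUMO2/3. If both drop while total fusion holds, suspect depletion.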